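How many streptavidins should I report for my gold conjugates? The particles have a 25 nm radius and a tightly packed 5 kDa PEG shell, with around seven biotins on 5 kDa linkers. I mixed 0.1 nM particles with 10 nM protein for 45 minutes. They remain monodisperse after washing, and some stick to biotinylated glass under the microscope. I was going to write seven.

The average may be below one. Linkers that match the shell's length leave biotin submerged, and association can drop to roughly 10²–10³ M⁻¹s⁻¹, far too slow at 10 nM.

Make a batch with a 3 kDa shell and your existing linkers, raising streptavidin until sticking stops increasing. Measure both batches' initial sticking rates after washing, at matched concentrations and well short of transport limitation, with blocked-glass counts removed. Multiply the old-to-new rate ratio by seven, your maximum loading. Report that as an estimate assuming proportional capture, and use the shorter shell from now on.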